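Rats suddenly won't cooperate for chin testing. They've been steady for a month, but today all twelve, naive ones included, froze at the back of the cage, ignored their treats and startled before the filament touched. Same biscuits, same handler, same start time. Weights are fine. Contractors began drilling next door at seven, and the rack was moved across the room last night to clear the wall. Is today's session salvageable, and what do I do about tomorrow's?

I'd write off today's session. With all twelve affected, including the naive rats, the drilling is much the likeliest cause, probably compounded by the rack move. Freezing can raise thresholds and startle can mimic withdrawal, so you can't correct the numbers. Log the disturbance and exclude the whole session.

Ask the contractors for their schedule today, and ask facility staff about housing away from the work, since testing somewhere quiet won't undo a morning of vibration at home. A cup of water on the rack will reveal gross vibration. If they stay unsettled after drilling stops, check whether the new position is brighter, under a vent or beside the door, and that water and cage ventilation were reconnected.

Make tomorrow a habituation day, with the usual handler, biscuits and 15 to 20 minutes in the enclosure during a quiet spell. Resume once they take treats promptly and the naive rats are back in their usual threshold range, often after two or three quiet days. Allow nearer a week if they change rooms.

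If tomorrow is a critical time point, run it a few days late for every group and record the actual day. Should the work last weeks, arrange a fixed quiet window or relocate, keeping controls alongside throughout. Any rat still off its food or losing weight needs a vet check.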